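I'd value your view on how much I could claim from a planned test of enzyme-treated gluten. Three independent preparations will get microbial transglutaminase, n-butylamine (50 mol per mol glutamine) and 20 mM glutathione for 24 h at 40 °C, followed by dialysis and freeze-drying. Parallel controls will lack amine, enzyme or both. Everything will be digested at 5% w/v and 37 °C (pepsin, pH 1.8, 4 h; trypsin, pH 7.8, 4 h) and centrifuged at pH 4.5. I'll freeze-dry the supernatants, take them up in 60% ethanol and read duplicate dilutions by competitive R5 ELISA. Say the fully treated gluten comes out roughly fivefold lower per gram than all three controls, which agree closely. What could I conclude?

The competitive R5 assay was built for hydrolysed but otherwise ordinary gluten. Using it here assumes that your peptides reach the well as ordinary ones do, and that antibody binding still tracks the harmful sequences.

On recovery, cross-linking is an unlikely explanation. Gluten has little lysine, excess butylamine suppresses cross-linking, and your enzyme-only control, which should be the most cross-linked, reads normally. Butylated peptides should also dissolve reasonably well in 60% ethanol.

The aqueous spin at pH 4.5 is less secure. Pepsin and trypsin leave the proline-rich repeats as long fragments, and butylation makes these more hydrophobic without adding charge. They could preferentially enter the discarded pellet, and none of your controls contains such peptides. To explain the whole result, however, about 80% of the normally recovered epitopes would have to disappear this way. That is a lot after eight hours of digestion, so I think precipitation is more likely to inflate the effect than to create it. If you express results per gram of recovered digest, the loss would also have to be strongly selective. Measuring nitrogen in the pellet, supernatant and ethanol extract would show whether recovery differs substantially.

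Meanwhile, there is a direct reason for binding to fall, since R5 recognises QQPFP and related motifs, and you are modifying glutamines in those repeats. But that also breaks the usual link between R5 signal and harmful gluten. Coeliac T cells recognise different, partly overlapping sequences, which need not be blocked to the same extent.

You could conclude that treatment requiring both enzyme and amine lowers the R5 reactivity of the soluble digest about fivefold, most likely largely through transamidation masking the epitopes. Comparable recovery would support extending that to the whole preparation. You could not claim fivefold lower coeliac immunogenicity, which needs gluten-specific T-cell testing, or that the product is safe to eat.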